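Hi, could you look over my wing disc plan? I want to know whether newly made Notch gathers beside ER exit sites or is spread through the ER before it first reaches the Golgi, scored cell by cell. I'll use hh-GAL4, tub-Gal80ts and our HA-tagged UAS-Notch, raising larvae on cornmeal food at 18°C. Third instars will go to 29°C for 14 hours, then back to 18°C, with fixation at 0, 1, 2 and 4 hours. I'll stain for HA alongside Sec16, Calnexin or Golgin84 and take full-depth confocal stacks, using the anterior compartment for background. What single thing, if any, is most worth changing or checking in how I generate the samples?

Your HA stain will show every tagged molecule present at fixation, whatever its age or route. The question is therefore whether anything in these samples distinguishes Notch that has yet to reach the Golgi from Notch that has already been there.

Fourteen hours at 29°C is long compared with secretory transit, which generally takes tens of minutes to a few hours. Even allowing for the lag in induction, your zero-hour discs should already contain tagged Notch in the ER, Golgi, plasma membrane and endosomes. Returning to 18°C won't create a clean chase, because Gal80 repression takes time to recover and existing mRNA keeps being translated. All four time points will probably contain a similar mixture of ages.

That matters particularly in flies, where small Golgi stacks sit right beside ER exit sites. An HA punctum next to Sec16 could be cargo awaiting export, cargo already in the Golgi, or a nearby endosome. Staining Golgin84 separately won't identify that particular punctum. Likewise, a diffuse Calnexin-like pattern could reflect a backlog from prolonged overexpression rather than the normal distribution of new protein.

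The other concerns are smaller. The anterior compartment gives you a good measure of antibody background, full-depth stacks avoid apical or basal sampling bias, and cornmeal food is unremarkable. None of these, however, supplies the missing information about age.

The main risk is that you would score an accumulated distribution as a pre-Golgi one, so I would replace the long induction and chase with sampling during the onset of expression. Keep larvae at 29°C and fix at closely spaced intervals after the upshift, alongside unshifted siblings to reveal any leaky expression. I can only guess that the useful window falls within the first several hours, so locate it with an hourly pilot, then score the earliest HA-positive cells, before Golgi or surface signal builds up.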